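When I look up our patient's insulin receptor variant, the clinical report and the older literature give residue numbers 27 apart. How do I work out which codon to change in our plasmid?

The difference is the 27-residue signal peptide. Clinical reports count from the initiating methionine, while older papers count from the mature protein, so use the report's number on the full precursor.

1. Check the report's transcript and your plasmid's isoform. INSR-B has 1,382 residues, while INSR-A lacks the 12 encoded by exon 11. If the report uses B and your plasmid is A, subtract 12 for positions after that exon.
2. Translate your insert and align it with the report's reference protein, which also accounts for tags or a replacement signal peptide.
3. Confirm that the original amino acid and about five neighbours on each side match, then check that the reported nucleotide change gives the expected substitution before ordering primers.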